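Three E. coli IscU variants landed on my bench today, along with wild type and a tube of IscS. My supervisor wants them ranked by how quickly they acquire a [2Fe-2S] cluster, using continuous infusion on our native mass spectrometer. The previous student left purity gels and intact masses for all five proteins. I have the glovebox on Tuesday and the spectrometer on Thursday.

Above all, I must put these proteins into degassed 200 mM ammonium formate at pH 8.0 instead of our everyday ammonium acetate. Acetate holds back IscS-driven assembly, so four scaffolds with different abilities could all wait on the same slow sulfur supply and appear tied. The intact masses say nothing about turnover.

Tuesday goes to finding out how much formate itself slows things down. After stripping zinc from each scaffold in the same way, I will prepare 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, then add 0.2 µM IscS. I will watch 456 nm absorbance in sealed cuvettes, pairing each formate reaction with one in 50 mM Tris, 150 mM NaCl, pH 8.0. The ratio of early slopes tells me the penalty. If the order of the variants changes between buffers, I cannot attribute the ranking to the substitutions alone.

On Thursday I will spray fresh mixtures, log the delay and see whether the cluster-bound fraction follows the absorbance. My report will give rates relative to wild type in formate.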